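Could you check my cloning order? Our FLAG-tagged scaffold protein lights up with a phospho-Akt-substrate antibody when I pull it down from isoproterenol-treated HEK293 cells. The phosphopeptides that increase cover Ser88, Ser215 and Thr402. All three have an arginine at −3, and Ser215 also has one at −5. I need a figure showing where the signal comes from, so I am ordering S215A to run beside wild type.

The usual approach is to mutate the lone consensus match and expect an empty lane, but this antibody can also recognize sites without the −5 arginine. Ser88 and Thr402 are therefore candidates too, and S215A will probably keep the band, possibly weakened.

Order all three singles, the doubles and the triple now. Run each beside wild type, with and without isoproterenol, and compare the induced increases after dividing by recovered FLAG protein. Expect to need combined substitutions to reach background. Only the blots can tell you how much each mutant retains.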